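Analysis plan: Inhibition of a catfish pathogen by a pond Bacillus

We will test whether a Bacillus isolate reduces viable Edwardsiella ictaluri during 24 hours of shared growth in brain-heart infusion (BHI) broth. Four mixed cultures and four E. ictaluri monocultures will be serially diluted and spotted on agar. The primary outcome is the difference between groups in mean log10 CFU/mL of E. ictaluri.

Plain BHI agar would be the conventional counting medium, but E. ictaluri can produce uncountable patches on it, probably because of peroxide. A catalase-positive Bacillus could also rescue neighbouring cells and mask inhibition. All counting plates will therefore contain bovine liver catalase at 100 U/mL, added at 45–50 °C, to restore isolated colonies. Any selective agar will also contain catalase and be judged against nonselective catalase agar, since plain BHI may itself fail. Because support comes from one strain, we will first plate ours with and without the enzyme.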